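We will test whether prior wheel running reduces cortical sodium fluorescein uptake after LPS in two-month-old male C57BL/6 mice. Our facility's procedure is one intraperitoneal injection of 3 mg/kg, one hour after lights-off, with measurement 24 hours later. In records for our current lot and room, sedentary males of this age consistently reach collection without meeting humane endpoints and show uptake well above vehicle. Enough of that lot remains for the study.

Uptake data are informative only when the challenge produces measurable leak and the animals survive to be measured. In C57BL/6 mice, one evening injection sometimes cannot achieve both, with 3 mg/kg too weak and 5 mg/kg lethal to some. The remedy then is 2 mg/kg on two consecutive evenings, with measurement a day after the last. Outcomes vary among laboratories, so either schedule needs local verification.

Our records already establish leak and survival after one injection with this lot, room and type of mouse. We will therefore retain the standard procedure.

1. We will randomize mice to running or sedentary housing, and to LPS or vehicle, under a 12-hour light/dark cycle.
2. We will inject once at the established dose and hour under red light, using aliquots thawed no more than twice, and monitor weight and humane endpoints.
3. At 24 hours, each mouse will receive 100 µL of 100 mg/mL sodium fluorescein subcutaneously. After 45 minutes, we will anesthetize it, collect serum, perfuse with cold heparinized PBS and dissect the cortex.
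4. Tissue will be weighed and homogenized. Its supernatant and serum diluted 1:200 will each be mixed 1:1 with 2% trichloroacetic acid, refrigerated overnight and centrifuged.
5. A blinded operator will dilute the cleared samples 1:1 in borate buffer and read them against standards.
6. After correcting for dilutions, we will divide fluorescein per gram of cortex by fluorescein per microliter of serum to obtain uptake in µL/g.
7. We will estimate the interaction between running and LPS, with its confidence interval, accounting for shared cages and reporting any losses by group.

The sedentary groups will confirm that the challenge still performs as expected. Conclusions will apply to small-molecule permeability only.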